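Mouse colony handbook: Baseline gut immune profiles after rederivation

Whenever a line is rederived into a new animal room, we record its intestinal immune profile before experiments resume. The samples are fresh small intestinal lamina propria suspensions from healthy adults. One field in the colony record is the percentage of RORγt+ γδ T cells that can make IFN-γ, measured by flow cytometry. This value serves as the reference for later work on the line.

Prime with IL-23 for 3 hours before adding PMA, ionomycin and monensin. Do not substitute IL-12, which is less effective at eliciting IL-17A/IFN-γ double producers and would leave the line with a low, skewed baseline. All concentrations below are final.

1. **Divide each sample into test, unprimed and background wells.** Use complete medium at 37°C. The controls distinguish the effect of priming from ordinary activation and background staining.

2. **Give the test well 40 ng/mL mouse IL-23 for 3 hours, without a transport inhibitor.** This step matters most, because capable cells look negative after PMA/ionomycin alone. IL-23 probably works because the cells hold on to its receptor when they acquire Tbet.

3. **When establishing the assay, prime an extra well with 20 ng/mL IL-12.** Otherwise treat it like the test well. The preference for IL-23 rests on little data, so we need to know the margin in our colony.

4. **Add 50 ng/mL PMA and 750 ng/mL ionomycin to all but the background well.** Add 1 µL/mL GolgiStop to every well and continue for 3.5 hours. Its monensin holds newly made cytokine inside the cells.

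5. **Wash with cold PBS and stain.** Apply viability and surface stains before intracellular RORγt, IFN-γ and IL-17A. Both cytokines are needed to resolve double producers.

6. **Calculate 100 × (IFN-γ+IL-17A+ cells + IFN-γ+IL-17A− cells) / live RORγt+ γδ T cells.** Deduct the background well's percentage. Enter both subsets and the stimulus, since the value depends on how it was induced.

7. **Investigate a negative test well before recording it.** Confirm IL-23 activity and Tbet expression, as IL-17A can appear even when priming fails. Tbet-deficient cells provide a true negative control.

These settings work but have not been shown to be optimal. Validate them separately for infected tissue, RORγt− cells or lymph nodes, where RORγt+ γδ T cells mostly lack Tbet.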